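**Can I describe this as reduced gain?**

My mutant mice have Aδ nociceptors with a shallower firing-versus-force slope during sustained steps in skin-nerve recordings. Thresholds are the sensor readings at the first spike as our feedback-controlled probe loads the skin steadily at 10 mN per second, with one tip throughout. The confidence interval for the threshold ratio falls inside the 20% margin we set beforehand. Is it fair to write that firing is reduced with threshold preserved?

**Best answer**

Yes, that wording fits your measurements.

This conclusion gets into trouble when the unchanged threshold comes from von Frey filaments. Adjacent filaments commonly differ by a factor of 1.5 to 2.5, and every fiber is assigned the next force up, so a sizable change can disappear into identical medians.

Your thresholds were read at the first spike while force rose continuously under feedback. They were never rounded to a filament, and both genotypes had the same loading rate and contact area. Your interval also excludes the shift you had defined as meaningful, which supports preservation in a way that a nonsignificant test alone would not. You need no additional threshold experiment.

Go ahead with the usual stimulus-response analysis, allowing for repeated steps within fibers and for fibers within mice. Show individual thresholds, give their ratio and interval beside your margin, and report the slope difference. State the tip size and loading rate in the methods. You can then describe reduced suprathreshold gain in Aδ nociceptors, with threshold preserved within that margin.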